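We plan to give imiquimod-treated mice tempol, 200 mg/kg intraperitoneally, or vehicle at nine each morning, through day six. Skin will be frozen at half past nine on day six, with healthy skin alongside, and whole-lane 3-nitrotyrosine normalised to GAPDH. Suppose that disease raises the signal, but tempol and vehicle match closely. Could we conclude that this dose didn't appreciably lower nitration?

Uneven loading is the obvious objection, but your GAPDH normalisation addresses it.

A negative result from a single harvest also raises the possibility that an effect came and went unseen. That requires enough time for the treatment to wear off and the tissue to recover. With tempol, a day is enough: skin 3-nitrotyrosine returns to diseased levels even while pathology improves, perhaps because continuing inflammation replaces the nitrated proteins.

Your mice, however, get their last injection only 30 minutes before collection, when suppression is expected to be visible. So yes, read the blot at face value. Report that this dose produced no detectable reduction at 30 minutes, and give the confidence interval.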